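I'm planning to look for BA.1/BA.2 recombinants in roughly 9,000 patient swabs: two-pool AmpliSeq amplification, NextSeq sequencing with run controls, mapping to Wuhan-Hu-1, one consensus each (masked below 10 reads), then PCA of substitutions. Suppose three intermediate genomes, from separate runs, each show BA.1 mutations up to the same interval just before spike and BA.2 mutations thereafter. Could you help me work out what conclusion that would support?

That would be strong evidence for a BA.1/BA.2 recombinant, with a BA.1-derived 5′ region and a BA.2-derived spike and 3′ end. The breakpoint would lie between the last BA.1-specific site and the first BA.2-specific site.

The main alternative is coinfection or contamination, since a consensus can merge two viruses into one apparent mosaic. However, a mixture would usually give either the dominant lineage throughout or a patchwork that follows the amplification bias of individual amplicons. Your two primer pools interleave along the genome, so a problem in one pool would produce repeated switches. Neither readily explains two long, clean blocks meeting at the same place in three samples from separate runs. Masking also prevents poorly covered sites from being filled with reference bases and mistaken for one parent's alleles.

The PCA identifies the candidates, but the ordered mutations carry the argument. When you present them, plot the allele fractions at the lineage-defining sites, which should be nearly fixed on both sides of the junction.

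The shared breakpoint most simply suggests one recombination event followed by transmission. Shared private mutations would strengthen that reading, and comparison with designated lineages would show whether it is already known, since several, including XE, have this general layout. You can report three genomes with the same recombinant structure, amounting to about 0.03% of the swabs screened.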